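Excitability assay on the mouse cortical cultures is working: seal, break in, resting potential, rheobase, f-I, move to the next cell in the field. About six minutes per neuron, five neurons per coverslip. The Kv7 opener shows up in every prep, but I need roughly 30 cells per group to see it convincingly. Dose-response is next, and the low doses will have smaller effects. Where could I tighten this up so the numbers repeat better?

Your biggest gain is probably making each neuron its own control, since differences between cells usually dominate the scatter. Record a baseline, perfuse the opener for three to five minutes, and repeat. For the dose-response, try two or three ascending concentrations per cell in half-log steps. Each recording takes longer, but you should need far fewer.

- Interleave time-matched vehicle cells at constant DMSO, because Kv7 currents run down. If drift rivals the low-dose effect, use perforated patch.
- Approach with minimal pressure, break in promptly, and start at a fixed time after sealing, ideally ten minutes and at least five. Sealing can trigger a calcium wave that briefly raises excitability in neighbors and probably the patched cell, so recovery could mimic a low dose. The timing in mouse cultures is uncertain, so check f-I curves at 2, 5 and 10 minutes in a few untreated cells.
- Read resting potential, then run steps from a common voltage near −60 mV.
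- Use a fresh coverslip after each application, since neighboring cells have already been exposed.
- Block synaptic input with 10 µM NBQX, 50 µM D-AP5 and 10 µM gabazine, and keep temperature within 1 °C.
- Refine rheobase in 5 pA steps, and choose one primary endpoint, such as total spikes across the f-I series.

Pilot six to eight cells at a low dose and size the study from the spread of their changes, using at least three preps. If you need preincubation, keep your current workflow with the wait added, run every dose and vehicle on sister coverslips, and include prep and coverslip in the model, because five neighbors aren't five independent replicates.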